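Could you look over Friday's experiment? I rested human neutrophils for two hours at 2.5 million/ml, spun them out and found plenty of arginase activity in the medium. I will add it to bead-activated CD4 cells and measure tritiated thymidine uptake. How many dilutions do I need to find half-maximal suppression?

Vary conditioning time before titrating, because your two-hour medium will probably increase proliferation. A small stimulatory factor emerges within minutes, while arginase, however active in an assay, takes two to three days of conditioning to prevail.

Harvest at half an hour and on days one, two and three, with and without 1 mM nor-NOHA added at plating. Express uptake relative to that donor's activated cells in plain medium. Then titrate a harvest that suppresses only without inhibitor. The timing is not widely replicated, so let this series decide.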